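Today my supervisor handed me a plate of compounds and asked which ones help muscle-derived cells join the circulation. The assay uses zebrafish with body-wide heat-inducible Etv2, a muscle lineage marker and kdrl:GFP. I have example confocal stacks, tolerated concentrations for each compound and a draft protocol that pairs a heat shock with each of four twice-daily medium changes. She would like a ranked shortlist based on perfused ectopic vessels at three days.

I cannot rank compounds unless the vehicle wells contain converting cells, and this draft would probably leave none. The repeated heating looks like harmless reinforcement, yet Etv2 ordinarily does its job and subsides. A single shock yields a strong ectopic reporter response, while four spaced half a day apart all but remove it. They also cause cardiac edema, which would confound perfusion. Useful compounds could all look inactive.

I will therefore heat once at 24 hours, for 30 minutes at 38.5°C, and change the medium without further shocks. Because support for this is only qualitative, I will first compare one, two and four shocks in vehicle, keeping the starting age and 72-hour readout fixed and treating noncarrier siblings identically. I will record ectopic cells, native vessels and heart condition.

Then I can rank compounds by perfused, lineage-marked vessels relative to vehicle. Only a few percent of fibers normally get that far, so I need generous replication. Any follow-up in human cultures will include continuous ETV2, with and without withdrawal, since prolonged expression can work there.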